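It is easy to read normal growth as proof that starved Haemophilus influenzae is fit for RNA analysis. But sensitive strains from a low-heme starter can give erratic RNA even as their counts peak, probably because the reserves they brought with them are nearly spent.

Now take yeast's ADH2 promoter. It works strongly in cells raised on ethanol, but weakly when minimal-medium cultures turn to ethanol after using up glucose, possibly because protein synthesis is limited. In each case, something that seems a property of the strain or gene partly reflects the preceding culture.

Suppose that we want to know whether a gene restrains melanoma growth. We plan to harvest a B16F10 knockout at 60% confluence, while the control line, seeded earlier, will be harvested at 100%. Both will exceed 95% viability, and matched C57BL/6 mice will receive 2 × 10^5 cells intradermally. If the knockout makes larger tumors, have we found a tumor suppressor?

Two things differ between these lines: the gene and their recent living conditions. The final dish corresponds to the heme starter or the glucose phase, and viability offers the same false comfort as the bacterial count. The mechanisms need not be alike. What we know about B16F10 is that confluent cultures become dark and dendritic and form tumors less well, probably because they shift toward a slower, differentiated state. Our control is therefore handicapped, and an irrelevant gene could look like a suppressor.

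Keep both lines below 80% confluence at every passage, and harvest them at matching density. For the control, expect a gray-to-white pellet. If it is black, thaw a new vial, no matter how many cells are alive. Since a knockout might itself alter pigment, judge its color against a sparse culture of the same clone, and relate that color to tumor size before using it to reject batches.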